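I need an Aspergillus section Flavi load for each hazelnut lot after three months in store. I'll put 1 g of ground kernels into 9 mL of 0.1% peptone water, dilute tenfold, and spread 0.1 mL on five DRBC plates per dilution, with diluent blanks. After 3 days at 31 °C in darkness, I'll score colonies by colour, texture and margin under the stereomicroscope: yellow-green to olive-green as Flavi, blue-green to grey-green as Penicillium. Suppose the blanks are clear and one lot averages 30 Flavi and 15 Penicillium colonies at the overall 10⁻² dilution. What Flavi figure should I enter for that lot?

The figure depends first on whether those 30 colonies really belong to section Flavi. Other moulds can be green, including Penicillium, Trichoderma, A. fumigatus and the A. glaucus group. However, Flavi grow quickly at 31 °C and usually show yellow-green heads on distinct stalks by day three. Under the stereomicroscope these differ from Penicillium brushes, Trichoderma tufts and the blue-grey columns of A. fumigatus, while the glaucus group grows poorly on a medium as wet as DRBC. Half your colonies would have to be misidentified to shift the result by 0.3 log, and an occasional mistake is much more likely. Appearance is adequate for the section, though it does not establish species or toxin production.

The medium and handling could also reduce recovery. Rose bengal becomes toxic to fungi in light, but you are incubating in darkness. Together with dichloran it restricts colony spread without normally preventing Flavi from sporulating, and chloramphenicol acts on the bacteria. Dilute peptone will not multiply mould units during prompt plating. Oily kernel particles and hydrophobic conidia can separate on standing, so mix just before each transfer. About 45 colonies per plate is countable on DRBC, and the clear blanks argue against contamination from the diluent. None of this calls for a correction.

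Your overall 10⁻² dilution already includes the initial 1 g in 9 mL, so each 0.1 mL spread represents 0.001 g of kernels. Dividing 30 by 0.001, and leaving out the Penicillium, you should enter 3.0 × 10⁴ CFU/g (4.48 log₁₀ CFU/g) of Aspergillus section Flavi, identified by morphology.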